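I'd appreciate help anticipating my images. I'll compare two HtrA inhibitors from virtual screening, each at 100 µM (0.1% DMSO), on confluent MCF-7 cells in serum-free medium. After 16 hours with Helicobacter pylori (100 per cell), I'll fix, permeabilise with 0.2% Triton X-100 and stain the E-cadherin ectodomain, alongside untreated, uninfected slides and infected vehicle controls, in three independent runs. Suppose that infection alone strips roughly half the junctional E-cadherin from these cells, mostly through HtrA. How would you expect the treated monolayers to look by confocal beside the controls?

HtrA cleaves the extracellular part of E-cadherin, releasing the region that your antibody recognises, so blocking it should preserve staining at cell contacts. Permeabilisation also exposes intracellular E-cadherin, which might seem able to mask that loss. However, this pool appears as cytoplasmic or perinuclear puncta, readily distinguished from junctions in confocal sections, and shed ectodomain washes away. A halving of border intensity should be visible at identical acquisition settings.

Uninfected cells should show a bright, continuous honeycomb, while infected vehicle controls should have dimmer, broken outlines at about half that intensity. Since HtrA causes most of the loss, strong inhibition should prevent most of it, leaving a small deficit from other routes. Screening scores cannot tell you which compound will do better at 100 µM, and a weaker one will leave patchier borders.

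To the extent that each compound inhibits HtrA, expect the treated monolayers to have brighter, more continuous junctions than the infected vehicle controls, with an effective inhibitor approaching, but probably not quite matching, the uninfected honeycomb.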